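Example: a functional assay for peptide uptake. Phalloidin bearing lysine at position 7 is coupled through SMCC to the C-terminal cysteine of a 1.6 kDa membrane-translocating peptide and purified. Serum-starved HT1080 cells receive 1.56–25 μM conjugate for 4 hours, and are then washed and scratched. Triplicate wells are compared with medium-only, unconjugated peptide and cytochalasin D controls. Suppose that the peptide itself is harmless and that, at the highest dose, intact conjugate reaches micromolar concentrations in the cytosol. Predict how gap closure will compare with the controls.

Suppose we get normal closure despite successful delivery, with every control behaving. Working backwards, the unseen step is actin binding, since cytochalasin D only shows that the assay responds to actin disruption. SMCC is not cleavable, so phalloidin must work with the peptide attached. However, position 7 tolerates substitution and is where fluorescent phalloidins carry their dyes. We might lose some affinity, but starting from roughly tens of nanomolar, we would need about a hundredfold loss to threaten binding at micromolar concentrations. That is unlikely with a small peptide at this site.

Could we instead lose the effect during washing, or have too little conjugate for the actin present? Phalloidin dissociates slowly and readily rebinds, so filaments should retain it. Actin is more abundant than the conjugate, but stabilising a fraction of filaments can disturb the turnover that crawling needs. This may make inhibition partial, especially at low doses.

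We therefore expect the gap to close clearly more slowly at 25 μM than with medium or unconjugated peptide, which should look alike. Inhibition should fade as the dose falls. At the top dose, closure should shift towards that seen with maintained cytochalasin D, without necessarily matching its near-complete arrest.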